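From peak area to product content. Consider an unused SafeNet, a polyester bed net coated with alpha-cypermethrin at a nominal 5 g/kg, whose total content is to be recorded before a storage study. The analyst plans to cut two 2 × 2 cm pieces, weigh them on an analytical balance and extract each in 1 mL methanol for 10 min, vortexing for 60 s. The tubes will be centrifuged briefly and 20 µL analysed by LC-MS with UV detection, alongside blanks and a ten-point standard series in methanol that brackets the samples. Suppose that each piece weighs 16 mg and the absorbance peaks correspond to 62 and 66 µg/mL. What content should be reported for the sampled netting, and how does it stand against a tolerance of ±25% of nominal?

Report 4.0 g/kg alpha-cypermethrin, which is 20% below nominal and within the tolerance of 3.75 to 6.25 g/kg.

Each extract has a volume of 1 mL, so the pieces yielded 62 and 66 µg. Dividing by 16 mg gives 3.9 and 4.1 µg/mg, numerically the same as g/kg, with a mean of 4.0. The injection volume does not enter the calculation, because standards and samples are injected alike.

Could ten minutes in 1 mL leave much insecticide behind? On a coated polyester net, the compound lies in a thin surface layer that methanol reaches readily, so it does not have to diffuse out of the fibres as it would from polyethylene with insecticide incorporated. The extracts, at about 0.06 mg/mL, are also at least a hundredfold below saturation. Any small residue would put the true content closer to nominal, and recovery would have to fall below 64% to conceal a value above the upper limit. The sampled netting therefore passes, with 4.0 g/kg as its baseline for storage.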